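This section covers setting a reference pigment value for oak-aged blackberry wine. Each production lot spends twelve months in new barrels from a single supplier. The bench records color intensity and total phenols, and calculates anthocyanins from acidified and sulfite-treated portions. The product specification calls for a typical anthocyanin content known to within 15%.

1. Sample year-old barrels individually, because pooling hides their differences.
2. Calculate a separate coefficient of variation (CV) for each measure. In grape wine, anthocyanins obtained by subtracting sulfite-resistant color can show 30–50% while phenols and color show about 3%, as polymerization leaves only a small remainder. These figures have a narrow basis and may not transfer to blackberry.
3. Run the same samples by liquid chromatography or the pH-differential assay before expanding sampling or deleting the specification. These can give 3–10% in other wines, but the difference is unexplained, so it needs local confirmation.
4. Find the smallest barrel count satisfying n ≥ (t × CV/15)², using the 95% t value with n − 1 degrees of freedom. The choice of assay matters because a CV of 40% demands about 30 barrels, whereas 10% demands five.
5. Do not substitute repeat readings for barrels, since repeats reduce only assay noise.
6. Record the assay and achieved interval beside the reference value, so that users know how far to trust it.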